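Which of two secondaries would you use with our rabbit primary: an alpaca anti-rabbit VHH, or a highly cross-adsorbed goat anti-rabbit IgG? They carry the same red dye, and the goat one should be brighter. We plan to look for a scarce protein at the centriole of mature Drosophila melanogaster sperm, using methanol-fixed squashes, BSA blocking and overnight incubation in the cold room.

You are seeking a weak signal at a single tiny site. In any such search, brightness helps only if the detector stays off that site when the target is missing, since even slight direct binding can supply the entire result.

Most goat and donkey IgG secondaries fail that condition here. They label the base of the mature sperm nucleus without any primary, so your scarce protein could seem present when it isn't. The reason is unknown, and cross-adsorption is no guarantee against it.

Take the VHH. Like chicken IgY, nanobodies have left this region blank, though only a few have been examined. Verify yours alone, with unchanged incubation and exposure, on mature sperm, as earlier stages may reveal nothing. Your primary is still whole mammalian IgG, so include matched nonimmune rabbit IgG, and confirm a positive with a fluorescently tagged protein or sperm lacking the target.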